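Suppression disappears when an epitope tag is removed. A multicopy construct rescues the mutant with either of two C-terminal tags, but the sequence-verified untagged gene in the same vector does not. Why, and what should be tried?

My best bet is that the tags create a suppressing allele by altering the C terminus, whatever their sequence. This could change stability, regulation or binding, so extra wild-type protein may not suppress at all.

1. Compare the 3' ends. Put a stop codon before the tag in the working plasmid. If this rescues, the original lacked a good terminator or had a backbone defect.
2. If it fails, try the untagged gene with stronger and weaker promoters and a CEN vector. Rescue at higher expression suggests stabilization, while rescue at lower expression suggests that the tags temper a toxic protein.
3. If no dose works, the tags may block a C-terminal localization or regulatory signal. Test an N-terminal tag and a short C-terminal truncation, keeping the promoter and 3' UTR identical.

If this was a library hit, sequence both insert junctions. A reading frame running into the vector also adds a tail.

Use several fresh transformants alongside empty vector on the same plates, and treat suppression as tag-dependent until the full-length, untagged gene works.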